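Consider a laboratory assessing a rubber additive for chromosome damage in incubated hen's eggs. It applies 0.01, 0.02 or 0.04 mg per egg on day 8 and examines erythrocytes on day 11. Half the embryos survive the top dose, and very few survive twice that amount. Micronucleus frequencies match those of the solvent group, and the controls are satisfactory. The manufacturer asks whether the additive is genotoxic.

A negative verdict would mistake a possibly inadequate dose for a lack of activity. Where toxicity intervenes below 1 mg per egg, embryos may die before micronuclei increase. The remedy is a single treatment on day 9, when two- to tenfold more may be tolerated, with sampling unchanged on day 11. Redetermine the limit, here searching beyond 0.4 mg if solubility allows, and test at least three doses up to it. Repeated daily treatment offers no demonstrated advantage. Evidence for the later treatment is sparse, so verify the added tolerance during range-finding.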